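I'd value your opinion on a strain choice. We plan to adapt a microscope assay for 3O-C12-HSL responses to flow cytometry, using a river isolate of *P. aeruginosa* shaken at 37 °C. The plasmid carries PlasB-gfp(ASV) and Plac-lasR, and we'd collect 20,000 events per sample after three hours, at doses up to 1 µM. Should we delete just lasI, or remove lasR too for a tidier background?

The tidier option makes everything depend on an introduced cassette in a background where nobody has tried it. How well a genetic part works is partly decided by its host, so an apparently redundant native gene may turn out to be the only effective copy.

For you, that gene is chromosomal lasR. Remove it, and the cytometer might show a single dark population, which you could misread as an isolate indifferent to the signal. Plac-lasR can indeed furnish no detectable activity in *P. aeruginosa*, with weak promoter activity the probable reason. Results elsewhere are mixed, so for your isolate this is a risk to test.

I would delete only lasI. If you later need the double mutant, compare the two with solvent and 1 µM signal for about six hours. Should only the single mutant respond, drive lasR from a promoter validated in your isolate and test again.

Your timing and doses need local measurement as well. GFP(ASV) can be long-lived in this species, with a half-life of some six hours, so it takes hours to plateau and longer to reset. Faster growth in your flasks should shorten the wait, but sample low and high doses through at least six hours before settling on three. And because 1 µM doesn't saturate every setup, begin with log steps from 1 nM to at least 10 µM. Once you have a clear plateau, cluster the remaining samples around the midpoint.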